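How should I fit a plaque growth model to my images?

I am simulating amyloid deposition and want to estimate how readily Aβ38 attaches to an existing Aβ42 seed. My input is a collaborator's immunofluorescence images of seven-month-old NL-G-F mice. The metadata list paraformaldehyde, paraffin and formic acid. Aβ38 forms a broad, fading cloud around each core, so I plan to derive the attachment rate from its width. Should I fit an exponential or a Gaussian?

Hold off on both, because your rate could be measuring tissue preparation. Paraformaldehyde plus formic acid can create that very cloud in knock-in brain, despite working acceptably on human plaques. Ask your collaborator to fix hemispheres for one day in Bouin's or Davidson's fluid, which gives solid plaques, keeping a few opposite halves in paraformaldehyde. Compare widths under identical staining and imaging, and fit the Bouin's or Davidson's material. You cannot simply rescale the old images, since the effect is known only qualitatively. Without new tissue, flag the estimate as possibly artefactual.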